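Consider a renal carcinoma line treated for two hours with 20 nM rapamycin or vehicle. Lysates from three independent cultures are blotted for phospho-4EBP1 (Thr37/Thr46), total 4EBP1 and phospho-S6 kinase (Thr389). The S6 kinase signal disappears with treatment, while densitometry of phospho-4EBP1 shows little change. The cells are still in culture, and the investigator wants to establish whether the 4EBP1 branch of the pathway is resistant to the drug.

The antibody's label names two threonines only nine residues apart. Such antibodies often bind when either or both are phosphorylated, so a molecule that loses one of its two phosphates stays in the signal. Approximately:

Blot fold change = f × single-form fold change + (1 − f) × double-form fold change

Here f is the single form's share of baseline signal. If f were one third, halving the double form and doubling the single would leave the blot flat. To test for resistance, capture the digested peptide with the same antibody and measure each form by mass.

1. Check that trypsin preserves the epitope and keeps both sites together. Calculate peptide masses, including missed cleavages, adding 79.97 Da per phosphate.
2. Grow cells in light or heavy (Lys8/Arg10) SILAC medium. Give the light cells vehicle and the heavy cells rapamycin, then mix equal amounts of lysate protein.
3. Denature, reduce, alkylate and digest 100–200 µg, and desalt on C18.
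4. Incubate overnight at 4°C with the antibody covalently coupled to magnetic beads. Capture an unmodified 4EBP1 peptide on separate beads.
5. Wash with PBS, 10 mM ammonium bicarbonate and water.
6. Elute in small spots onto a MALDI target with CHCA in 50% acetonitrile and 0.4% trifluoroacetic acid. Confirm identities in reflector mode and quantify in linear mode.
7. Pair peaks separated by 8 Da per lysine plus 10 Da per arginine.
8. Divide each form's heavy/light ratio by that of the unmodified peptide, and report the two results separately.

A fall in the double form shows a response, however steady the blot. Evidence for opposing changes is narrow, so test your own result with replicate captures and a label swap, which should invert the raw ratios. Locating the lone phosphate requires MS/MS, and peak heights do not give occupancy because the forms may be captured and ionised unequally.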